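How can a drug kill parasites and leave their signal shining? When red fluorescent parasites inside immune cells are treated with certain plant flavonols, background light rises with dose, probably because compound retained by the cells fluoresces too. That light is counted as survivors, and the drug looks weak.

Dynasore, which inhibits uptake into cells, creates a different illusion. Its own brief fluorescence can survive rinsing and mix with that of green fluorescent protein. The combined glow dies away faster, which is the usual sign of two tagged proteins meeting. Both assays report a mixture as though it had one source.

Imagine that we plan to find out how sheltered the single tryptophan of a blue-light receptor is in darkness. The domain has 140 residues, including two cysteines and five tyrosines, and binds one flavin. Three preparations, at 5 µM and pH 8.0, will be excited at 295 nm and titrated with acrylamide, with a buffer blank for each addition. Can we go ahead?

Nothing here tests where the light originates. An uninvited emitter that travels with the specimen escapes the blank, and its behaviour is averaged into the answer. Tryptophan is our reporter, and the counterpart of the lingering drug may be built into the protein. Certain tyrosines have a pKa near 8, leaving them half ionized in this buffer. Tyrosinate, which emits at 340–345 nm, is the probable source when such a protein glows there without tryptophan. A sheltered residue would look more exposed by its peak, while the quenching slope could err either way.

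So 295 nm excitation is no assurance of pure tryptophan light, even with a straight quenching plot. First measure a tryptophan-free variant at identical concentration, pH and settings. If it is dark, go ahead. If it emits, the source cannot be swapped as easily as a drug, so change the reporter. Incorporate 7-azatryptophan, excite at 310 nm and detect near 380 nm, verifying that unlabelled receptor gives no band and labelled receptor keeps its normal light response.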